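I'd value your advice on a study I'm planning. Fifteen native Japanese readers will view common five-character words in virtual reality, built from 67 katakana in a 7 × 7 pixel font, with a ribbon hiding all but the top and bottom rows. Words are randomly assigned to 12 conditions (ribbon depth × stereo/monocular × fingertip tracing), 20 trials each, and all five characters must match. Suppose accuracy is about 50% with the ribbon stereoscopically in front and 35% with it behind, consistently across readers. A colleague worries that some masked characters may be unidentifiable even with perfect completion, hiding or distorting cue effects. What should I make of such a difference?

With only two of seven pixel rows visible, some katakana will probably look identical, and perceptual completion cannot recover a distinction for which no evidence remains. Requiring all five characters to match compounds this, although familiarity with common words will resolve many ambiguities.

What matters is whether that limitation differs between conditions. The same rows are missing at both ribbon depths, and words are randomly assigned, so ambiguous items should fall about equally in each. They would lower the attainable score and generally shrink a difference. As a rough illustration, if 30% of words were impossible, scores of 50% and 35% would correspond to about 71% and 50% among the remainder. The direction would be unchanged. To create the gap by itself, ambiguity would have to burden the behind condition substantially more, reader after reader, which is implausible with assignment randomised for each person.

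A related risk is a hidden ceiling. If only about half the words were solvable, the front condition would have no room for an additional tracing benefit, which could resemble an interaction. That would require very extensive ambiguity despite the help of word knowledge. Even then, it would mean that the depth effect had been understated.

The difference should be read as a real advantage of about 15 percentage points for seeing the ribbon in front, consistent with an occluding surface helping readers to group and complete the fragments. Its size is specific to this font, mask and vocabulary, and may be somewhat conservative. Checking which masked words remain unique would help to estimate the ceiling, but the colleague's concern does not undermine the comparison or require a redesign.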